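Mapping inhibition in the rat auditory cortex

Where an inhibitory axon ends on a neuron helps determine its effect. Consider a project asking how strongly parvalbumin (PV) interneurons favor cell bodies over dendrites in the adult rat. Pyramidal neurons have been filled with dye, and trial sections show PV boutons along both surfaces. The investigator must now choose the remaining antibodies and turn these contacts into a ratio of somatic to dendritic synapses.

Convention accepts only boutons facing gephyrin, but this marker fails unevenly. In mouse neocortex, expect it to miss a fifth to a third of PV synapses on somata and about a tenth on dendrites, understating somatic preference. Those estimates rest on limited evidence, and rats need their own check. Define a synapse instead as a PV bouton containing a presynaptic protein, such as synapsin, apposed to GABA-A receptor α1 on the filled cell. Measure this rule's detection rate separately for somata and dendrites, preferably against electron microscopy. Subtract false positives, then divide each count by its rate.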